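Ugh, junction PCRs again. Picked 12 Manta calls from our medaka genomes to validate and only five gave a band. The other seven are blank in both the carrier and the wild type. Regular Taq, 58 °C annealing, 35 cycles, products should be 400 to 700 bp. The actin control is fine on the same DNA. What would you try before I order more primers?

My best bet is that most of the seven are false calls or have primers that don't match the rearranged allele. A blank wild type is expected for a junction assay, and actin only vouches for the DNA and reagents. I'd work through these in order:

- Check the calls in IGV beside the wild type. Look for split reads and discordant pairs specific to the carrier, plus a depth change for deletions or duplications. Drop calls supported only by poorly mapped reads in repeats.
- Check the primers against the reconstructed junction, using Manta's assembled contig if available. Tandem duplications need primers facing outward on the reference, and inversions need both on the same strand. For IMPRECISE calls, stay outside CIPOS and CIEND. Look for SNPs under the 3' ends too, since medaka strains are very divergent.
- Rerun the survivors on a 52 to 64 °C gradient with a two-minute extension, in case the junction contains extra sequence. Add 3 to 5% DMSO for GC-rich targets, and include one of your five successes as a control.

Where your existing primers can span the normal allele, as with a small deletion, try long-range PCR on wild-type DNA. A band shows that both primers work.

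Reorder only for convincing calls that still fail, moving 200 to 300 bp outward into unique sequence and adding a primer for the normal allele. BLAST their split reads first, since sequence missing from the reference can align to a repeat at an intact site and mimic a junction. If both ends share a repeat or the clipped parts match nothing, amplify across each end separately by long-range PCR in the carrier and sequence the products.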